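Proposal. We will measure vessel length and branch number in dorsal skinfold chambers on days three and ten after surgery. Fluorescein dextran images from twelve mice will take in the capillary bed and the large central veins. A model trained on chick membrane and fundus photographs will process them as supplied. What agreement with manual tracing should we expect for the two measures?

Review. You are relying on performance earned with one kind of material to hold for another. Predictors tend to retain the typical features of their source, and so misdescribe cases that differ. Protein engineers meet this when a substitution that a protease tolerates in the test tube almost stops cutting inside cells, probably because a neighbouring domain already limits access.

Your model's experience comes from photographs, and a broad, glowing vein may lie outside it. If it explains that vein using the smaller vessels it knows, branching will be overstated, and any widening by day ten could look like sprouting.

Expect lengths that may agree well, alongside branch counts that can be about ten times the manual ones. This tool can trace a very thick vessel as a complex network and mark the same junction repeatedly, adding little length and leaving the overlay persuasive. The size is uncertain, since evidence is sparse and excluding capillaries from manual counts may explain some of it.

Please add a pilot that starts with the widest veins on both days. Use one capillary rule for both methods, mark junctions before viewing overlays, and tally false links and duplicates separately. If they are common or differ between days, use manual counts.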